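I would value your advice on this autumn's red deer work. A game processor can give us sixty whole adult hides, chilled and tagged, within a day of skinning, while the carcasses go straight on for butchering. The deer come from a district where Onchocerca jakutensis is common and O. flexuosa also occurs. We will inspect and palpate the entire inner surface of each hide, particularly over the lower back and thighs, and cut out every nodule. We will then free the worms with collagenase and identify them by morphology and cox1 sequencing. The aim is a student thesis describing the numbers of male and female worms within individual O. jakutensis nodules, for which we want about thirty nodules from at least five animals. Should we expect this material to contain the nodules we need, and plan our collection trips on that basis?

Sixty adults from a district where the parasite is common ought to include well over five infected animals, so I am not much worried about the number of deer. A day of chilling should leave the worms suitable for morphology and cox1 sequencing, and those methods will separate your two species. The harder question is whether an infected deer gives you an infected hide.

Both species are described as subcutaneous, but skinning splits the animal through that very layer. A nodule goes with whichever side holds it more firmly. Only experiment can say which side that is, and the limited evidence so far indicates that the two species part company. O. jakutensis stays stuck to the skin, whereas O. flexuosa lies mainly in the fascia of the back and usually leaves with the carcass. That knowledge gives no exact recovery rate for your processor, but it is good reason to expect a deer with O. jakutensis nodules to supply a hide bearing them. Your first day of palpating the lower back and thighs should make this evident.

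The separation suits your purpose. You may see little O. flexuosa, which would say nothing about its abundance in the district, but the thesis concerns only the sexes of worms within nodules of the other species. Any stray O. flexuosa nodule will be excluded by the morphology and sequencing you have already planned.

With O. jakutensis common locally and sixty whole adult hides to search, thirty nodules from five or more animals is a realistic expectation. Accept the processor's offer and arrange this autumn's trips accordingly.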